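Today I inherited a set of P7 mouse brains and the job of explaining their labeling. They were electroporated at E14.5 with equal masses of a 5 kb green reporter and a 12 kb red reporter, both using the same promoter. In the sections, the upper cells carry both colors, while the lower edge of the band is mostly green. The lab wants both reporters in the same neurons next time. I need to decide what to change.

My instinct is to add more red DNA, but dilution would have left red in the early, deep neurons. Mobility fits better. The small plasmid probably penetrated to older cells leaving the ventricle, while the large one stayed among surface progenitors making later, superficial neurons. Extra copies would not remove that bias.

I will pad green to 12 kb, compare supercoiling on an uncut gel, and inject equal molar amounts. Since I am inferring penetration, I will check within each pilot brain that the colors' depth offset disappears.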